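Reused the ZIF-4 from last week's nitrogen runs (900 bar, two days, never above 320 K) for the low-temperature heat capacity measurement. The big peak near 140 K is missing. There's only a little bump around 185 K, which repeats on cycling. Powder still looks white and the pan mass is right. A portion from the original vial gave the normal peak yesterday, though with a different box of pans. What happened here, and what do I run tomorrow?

The nitrogen runs most likely changed the powder, and the 185 K bump is what remains of your transition. At this pressure, nitrogen enters ZIF-4 within hours. Retained gas probably stabilises the contracted phase, raising the transition temperature, and stops heavily loaded crystals from switching. Some powder can also become dense, inactive ZIF-zni, even without strong heating. Neither need obviously change the colour or mass.

Water, oil or partial amorphisation are less likely. The pans could explain the bump, but hardly the missing peak.

Use the original vial for your heat capacities, and treat the used powder as a new material. Tonight, set some used powder aside and put another portion under dynamic vacuum at about 100 to 120 °C. This may remove nitrogen, but is unlikely to undo conversion to zni. Tomorrow, run these in order:

1. Collect powder patterns of the untreated used material and the original. Check new peaks against zni and refine its fraction. Sharp peaks with altered low-angle intensities or small shifts suggest guests, and weak peaks over a broad halo indicate amorphisation. If possible, repeat well below the bump to see how much still transforms.
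2. Meanwhile, run an empty pan from the suspect box with the same programme. If the bump appears, it belongs to the pan or instrument, so switch boxes and repeat the blank.
3. Run TGA on about 5 mg of each powder at 10 K/min to 300 °C, with mass spectrometry under argon or helium if available. Extra loss from the used sample supports guests. Record from the moment of loading, since nitrogen may leave during the purge.
4. Measure the evacuated portion in a pan from yesterday's good box, loading it dry and reweighing it. Use yesterday's settings for two cycles, from well below 140 K to well above the bump.

Reuse the powder only if both its pattern and the 140 K peak's area per gram return to normal. If the peak stays missing and diffraction shows an intact framework, try dichloromethane exchange and reactivation to remove oil.

Pair last week's pressure data with the untreated powder's ambient scan. Report entropy changes per total mass and per active mass, which excludes zni and untransformed ZIF-4. To study the empty framework under pressure, use fresh powder in a non-penetrating fluid such as silicone oil.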